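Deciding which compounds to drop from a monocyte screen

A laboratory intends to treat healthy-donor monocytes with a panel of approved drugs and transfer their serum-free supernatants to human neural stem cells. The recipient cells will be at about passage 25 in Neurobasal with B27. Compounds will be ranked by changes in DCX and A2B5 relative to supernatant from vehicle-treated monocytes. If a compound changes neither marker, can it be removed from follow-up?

First establish that vehicle-treated monocytes raise the markers above cell-free medium. Without that baseline response, a drug that blocks it completely will look inactive.

The planned conditions put the baseline at risk. In one embryonic stem cell-derived human line, and possibly others, monocyte-conditioned medium increases DCX and A2B5 in KnockOut DMEM/F-12/B27 but not in Neurobasal/B27. KI67 declines in both, so reduced proliferation offers no reassurance. The A2B5 increase is also absent at passages 20–30, even though DCX continues to respond.

1. Recover neural stem cells below passage 10.

2. Condition medium for 48 hours with 2 × 10^5 vehicle-treated CD14+ monocytes per 200 µl. Use KnockOut DMEM/F-12 containing 2% StemPro Neural Supplement, 2 mM GlutaMAX and 1% antibiotic/antimycotic, with no added EGF or FGF2. Do not substitute RPMI with 10% serum, which yields no monocyte-specific response. Incubate cell-free medium alongside, and check monocyte viability.

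3. Seed one plate with stem cells in both bases, each containing 2% B27, 2 mM GlutaMAX and 1% antibiotic/antimycotic.

4. Within each base, assign wells to 25% conditioned medium, 25% cell-free medium or a known differentiation inducer. Renew 80% of the medium on day 4.

5. Count total and marker-positive cells on day 8. A higher fraction can also reflect poorer growth or survival of the remaining cells.

6. If neither base responds, check the controls. A failed inducer or dead monocytes calls for a repeat. If both are sound, these conditions provide no response for a drug to inhibit.

7. If a base responds, adopt it with the low-passage cells and document any base dependence. Screen at 5%, 12.5% and 25% supernatant, including drug-containing cell-free controls to detect direct effects of carryover.

Drop a compound only when it leaves a working baseline response unchanged, and hold the drug panel until the pilot plate shows that response.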